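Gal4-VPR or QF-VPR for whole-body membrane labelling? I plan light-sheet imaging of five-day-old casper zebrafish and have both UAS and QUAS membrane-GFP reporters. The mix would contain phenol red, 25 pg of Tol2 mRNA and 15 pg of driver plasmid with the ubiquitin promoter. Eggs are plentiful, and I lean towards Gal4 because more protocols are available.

**Best answer:** Your design keeps a powerful transcription factor switched on body-wide for days. Protocols that use such a protein in one tissue, or for a few hours, can't vouch for it under that exposure, and equally effective activators need not be equally safe.

With your promoter and Tol2 integration, both drivers should light up early, but the Gal4 dish would leave you nothing to image. At 15 pg, Gal4-VPR kills virtually every embryo by day five, while most tolerate QF-VPR. They carry the same activation domain, so the blame falls on Gal4's DNA-binding domain, by an unknown mechanism.

Use QF-VPR. Titrate it at 1, 3, 7.5 and 15 pg with transposase included, and take the lowest dose that gives bright, normal larvae on day five. Don't spend your plentiful eggs hunting for Gal4 survivors, which probably express very little. If you ever must use Gal4-VPR, test an inducible or tissue-specific promoter, because no safe ubiquitous dose is established.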